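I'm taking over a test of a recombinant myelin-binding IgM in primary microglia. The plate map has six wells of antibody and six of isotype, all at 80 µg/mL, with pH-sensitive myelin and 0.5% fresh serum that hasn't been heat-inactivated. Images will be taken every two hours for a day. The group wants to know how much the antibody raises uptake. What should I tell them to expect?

Missing complement would be everyone's first fear, but the fresh serum covers that.

What bothers me is that no well shows what the cells do unprompted. When a comparison group is pulled downward by its own treatment, the gap adds that loss to any real gain, and the two are indistinguishable.

I'd expect any separation to start at around two to four hours, but much of it could be the isotype curve lagging. Control IgM can depress myelin uptake over 24 hours, and in primary cells true stimulation may be modest. Our control may differ from the one product known to do this. Still, losing a quarter of basal uptake would have me announcing a 33% gain from an inert antibody.

I'll tell them that the gap may overstate the benefit, and add six wells of cells, myelin and matched buffer per plate. I'll run three independent cultures, integrate the curves, and report all three pairwise ratios with log-based intervals. The size of the increase will come from antibody versus vehicle, provided its interval clears 1. Antibody versus isotype will tell me whether that increase is specific.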